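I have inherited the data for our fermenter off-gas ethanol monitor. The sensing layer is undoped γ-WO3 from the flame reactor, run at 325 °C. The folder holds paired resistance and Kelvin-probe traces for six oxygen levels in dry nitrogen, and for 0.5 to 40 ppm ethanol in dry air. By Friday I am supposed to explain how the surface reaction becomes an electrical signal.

My instinct is to calibrate band bending with the oxygen levels, but on this material they may double back. Molecular oxygen might shift surface dipoles without a matching resistance change, though that is unproven. I'll check that R and φ both rise reversibly with oxygen and that ln R is linear in φ. Failing that, I'll show those points unfitted. The ethanol run holds oxygen constant and may still be straight, so I'll fit it separately to ln(R/R_air) = Δφ/(mkT). Its slope then becomes my guide: m near one would support depletion control without proving constant affinity.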